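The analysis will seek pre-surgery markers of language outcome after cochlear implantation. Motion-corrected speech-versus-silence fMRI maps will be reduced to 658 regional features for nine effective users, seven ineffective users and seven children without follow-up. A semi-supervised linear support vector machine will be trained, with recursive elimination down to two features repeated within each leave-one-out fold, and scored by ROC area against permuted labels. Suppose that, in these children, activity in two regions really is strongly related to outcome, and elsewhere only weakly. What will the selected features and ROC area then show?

With 16 labelled children and 658 features, you might worry that almost any pair would separate the groups. An uninformative pair separates nine from seven perfectly only roughly 0.3% of the time. That still leaves hundreds of lucky pairs among about 216,000, but elimination does not search them all. It retains features with large weights, which favours those with consistent group differences. Lucky pairs also tend to fail on the held-out child, and because you repeat selection within each fold, they will not systematically inflate the ROC area.

The related risk is that a chance feature displaces a real one. The best noise feature could show a group difference of roughly two standard deviations, somewhat less if the regions are correlated. Moderate effects would often lose to that, whereas strong ones, with little overlap between groups, should usually survive. Under your supposition, I would expect occasional substitutions, especially by correlated neighbours or if the two true regions are largely redundant. The seven unlabelled children may help place the boundary, but add no outcome evidence.

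You should most likely see the two real regions, or close proxies, selected in most folds, with a high cross-validated ROC area, roughly 0.85 or above. Permuted labels, run through the whole pipeline, should give scattered selections and areas near or somewhat below 0.5, with a wide spread that your result should exceed. Report each region's selection frequency alongside the area, which will be imprecise with 16 outcomes.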